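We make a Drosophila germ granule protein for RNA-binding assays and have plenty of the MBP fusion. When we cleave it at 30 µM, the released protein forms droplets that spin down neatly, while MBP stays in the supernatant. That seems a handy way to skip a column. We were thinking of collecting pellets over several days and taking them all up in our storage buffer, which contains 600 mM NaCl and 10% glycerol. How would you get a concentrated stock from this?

Do not stockpile pellets, and prove that one redissolves before committing the batch. Some condensates withstand salt and glycerol and form below 1 µM, so extra storage buffer may achieve little. Arginine can dissolve such material, and it works at lower doses after an hour than after a day. That knowledge rests on a few yeast proteins, so test yours.

Make small pellets at pH 7.5. Within an hour of condensation, resuspend them at your intended stock concentration in 0, 50, 100, 250, 500 or 750 mM pH-adjusted arginine, with high salt and glycerol tested in parallel. Examine them microscopically, respin, and calculate recovery as supernatant band intensity over that of an equal unspun volume. Choose the lowest dose that recovers almost everything, or use salt if it succeeds.

Then cleave the batch without additive, pellet promptly, rinse briefly and resuspend immediately. Denser stocks may need more arginine. Clarify, retain every fraction, and keep the additive present. That day, check aggregates and RNA binding against protein that never condensed, in matched buffer.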